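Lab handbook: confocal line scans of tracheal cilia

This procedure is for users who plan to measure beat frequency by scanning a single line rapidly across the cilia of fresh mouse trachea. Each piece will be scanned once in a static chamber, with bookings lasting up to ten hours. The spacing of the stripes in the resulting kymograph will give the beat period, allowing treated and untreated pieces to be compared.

1. Make the bath from 150 mM NaCl and 4.15 mM KCl, adding 10 mM glucose for bookings over two hours. This keeps frequency up for twelve hours about as well as complete medium, without the cost and unknown ingredients of serum. Saline alone will not do, because warm tissue stops beating within six hours.
2. Dissect in that bath, since cold saline immediately stops nearly half of the beating cells.
3. Store pieces at 37.5 °C without added CO₂, and scan at that temperature in about 100 µL. Leave the perfusion pump off. The tissue may be providing its own calcium, magnesium and buffer, which flow could remove.
4. Divide the line rate by the number of lines per beat to obtain frequency in hertz.
5. Scan an untreated piece from the same mouse alongside each treated piece, because frequency climbs by around a third over six to twelve hours.
6. Validate drug responses or repeated scanning against split specimens in L-15 with 10% fetal bovine serum, as the preliminary evidence covers neither. For single frequency readings, use the simple bath.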